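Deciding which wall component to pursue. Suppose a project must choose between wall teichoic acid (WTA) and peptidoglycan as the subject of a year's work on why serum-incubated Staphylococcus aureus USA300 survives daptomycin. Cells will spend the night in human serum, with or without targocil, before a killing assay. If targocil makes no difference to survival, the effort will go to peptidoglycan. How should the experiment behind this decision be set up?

Dropping WTA requires first preventing its rise. After 16 hours in serum, targocil at 128 µg/ml leaves D-alanylated WTA above the broth level, so unchanged survival could misdirect the project. Use tarocin A1 at 64 µg/ml or tunicamycin at 128 µg/ml throughout; each prevents the rise completely. Measure WTA from equal numbers of starting, serum-only and treated cells. Set the extra WTA aside only if serum raises it, treatment holds it at baseline without lowering viable counts, and survival is unchanged. Keep the pre-existing WTA on the candidate list.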